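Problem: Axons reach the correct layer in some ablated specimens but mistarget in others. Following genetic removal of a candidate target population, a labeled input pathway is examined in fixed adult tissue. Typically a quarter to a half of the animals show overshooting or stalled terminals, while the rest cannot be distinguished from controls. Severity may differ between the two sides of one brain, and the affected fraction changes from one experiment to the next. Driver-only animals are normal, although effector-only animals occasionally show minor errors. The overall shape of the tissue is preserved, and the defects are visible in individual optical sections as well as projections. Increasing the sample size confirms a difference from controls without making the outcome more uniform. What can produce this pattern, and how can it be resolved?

The likeliest cause is incomplete or late ablation, so that some axons still meet target cells when choosing their layer. Differences between the two sides of one brain suggest local chance, while differences between experiments suggest variable driver or effector strength. In order, I would consider:

1. Some targets survive. A few cells may be enough to guide nearby axons. Use two effector copies, a stronger driver or combined effectors (hid plus reaper in flies). With Gal4, rearing at a steady 29°C usually helps, provided controls are treated identically.

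2. The targets die too late. They can be absent in adults yet have lasted long enough to supply the cue. With hid in the pupal fly brain, death and clearance can take days, though the lag may differ between cell types. Use an earlier driver or earlier induction, in pupae ideally at least a day and a half before layer selection, and check that the layers still form. Choose drivers by how little target membrane remains during layer selection, since similar adult loss can hide very different timing.

3. Ablation is complete, but other cues partly compensate. The variability is then real, and removing a second candidate cue or partner should raise penetrance.

4. Effector leak or genetic background contributes. The effector-only errors suggest a small contribution, so use those siblings as your baseline, and outcross or change the insertion if errors persist.

The quickest test is to label the targets and axons in the same specimens, just before layer selection, during it and in adults. Use a membrane marker for the targets that is independent of the driver, since cells that never express the driver escape both killing and labeling. Score about 20 animals per genotype and stage blind, recording survivors, remaining membrane and errors for each side, and treat sides as nested within animals. Keep temperature, density and staging fixed, and measure depth against a landmark that survives ablation.

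If errors occur where survivors are fewest, improve the killing. If targets or their remnants linger through layer selection, start earlier. If they are gone beforehand and many axons still target correctly, redundancy is the best explanation. Normal early targeting followed by later errors would instead indicate a role in stabilizing terminals.

If you cannot get clean genetic killing, try laser ablation where accessible, or analyze targeting against local survivor number.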